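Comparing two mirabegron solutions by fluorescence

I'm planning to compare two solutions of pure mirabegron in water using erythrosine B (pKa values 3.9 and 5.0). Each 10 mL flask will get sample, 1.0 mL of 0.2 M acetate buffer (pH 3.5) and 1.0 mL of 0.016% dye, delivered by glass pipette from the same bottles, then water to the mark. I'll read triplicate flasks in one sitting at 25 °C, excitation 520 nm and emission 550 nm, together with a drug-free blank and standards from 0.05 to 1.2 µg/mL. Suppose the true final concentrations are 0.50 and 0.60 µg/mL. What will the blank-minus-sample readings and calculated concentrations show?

Protonated mirabegron pairs with anionic erythrosine B and quenches it, so blank-minus-sample fluorescence should rise approximately linearly across your standards.

Since pH 3.5 is close to the dye's first pKa, could small preparation errors distort the comparison? A slightly misadjusted buffer would change dye ionization, but every flask shares that bottle, so calibration absorbs the effect. A 1% error in buffer volume barely moves the pH, and micromolar drug cannot shift 20 mM buffer. Dye volume acts more directly, because you are subtracting two large readings. However, careful glass pipetting repeats to a few tenths of a percent. With about 18 µM dye and 1.3–1.5 µM drug, and assuming one-to-one pairing, that corresponds to roughly 0.02 µg/mL per flask. Triplicate averaging reduces this further, leaving it well below your 0.10 µg/mL difference.

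The stronger solution will therefore fluoresce less and give a blank-minus-sample reading about 1.2 times that of the weaker one. The calculated concentrations should be close to 0.50 and 0.60 µg/mL.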